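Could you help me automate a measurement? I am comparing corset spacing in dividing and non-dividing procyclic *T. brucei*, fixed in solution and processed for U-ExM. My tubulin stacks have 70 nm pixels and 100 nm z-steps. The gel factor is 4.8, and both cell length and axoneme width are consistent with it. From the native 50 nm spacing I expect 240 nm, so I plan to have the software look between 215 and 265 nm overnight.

Your window would probably miss the peak. Expect nearer 300 nm, because the corset can appear sixfold expanded while your other checks all match the gel. That figure has limited support across protocols, so check it yourself.

First, project the corset layer in about ten flat regions drawn from both groups. Next, scan their Fourier spectra across the microtubules from 190 to 480 nm. Verify that the leading band rebuilds the stripes and that removing it suppresses them. Finally, run the batch around your measured mean, allowing roughly 240–380 nm if it lands near 300.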